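When you examine ribosomal RNA (rRNA) from drug-treated cultured cells, a smear can be the real response and sharp extra bands a product of infection. In doxorubicin-treated A2780 ovarian cancer cells, Mycoplasma causes a few discrete bands, whereas clean cells give diffuse fragments. How infection produces the bands is unknown. If you read sharp bands as specific cleavage and dismiss smears as poor handling, you risk building a mechanism on contamination while discarding the drug's effect.

In clean A2780, K562, MDA-MB-231 and A375 tumour cells, expect doxorubicin to cause degradation that grows with dose and time. It also degrades rRNA in MCF-10A cells and HUVECs. In A2780, at least some fragments between the 28S and 18S peaks come from host 28S rRNA.

Extract untreated controls alongside a dose and time series. Intact controls and smearing that increases with exposure point to treatment rather than handling, but do not exclude infection. One starting range is 1–10 µM doxorubicin for 24–72 hours. One way to score degradation is to choose doses that leave more than 5 ng/µL of RNA, divide the total abnormal peak area, including diffuse signal, by the combined 28S and 18S areas, and normalize to matched controls. Measure death separately, for example by cell counts and drug-free regrowth, because doxorubicin kills NIH3T3 fibroblasts without clearly raising this score.

The usual readings still hold in two cases. A smear that also appears in the ladder, or in known-intact RNA processed alongside, shows a fault in handling or the run, so fix it and repeat before judging the drug. Sharp, treatment-dependent bands in cultures verified Mycoplasma-free at the time of the experiment are worth pursuing as specific cleavage.

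Mycoplasma's effect on the pattern is not established beyond doxorubicin-treated A2780 cells, but testing is cheap, so do it whatever your line, drug or band shape. Before inferring any mechanism, run a Mycoplasma PCR, with positive and negative controls, on the culture that supplied the RNA. If it is positive, repeat the experiment in never-infected cells, or in antibiotic-cured cells that retest negative. In A2780, either choice removes the discrete pattern and leaves the diffuse drug response. Base your interpretation on what the clean cells show.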